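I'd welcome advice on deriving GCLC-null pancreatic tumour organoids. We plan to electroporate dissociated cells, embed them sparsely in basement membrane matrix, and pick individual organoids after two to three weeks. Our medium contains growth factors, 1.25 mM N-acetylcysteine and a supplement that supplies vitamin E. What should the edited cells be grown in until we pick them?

Your medium looks protective already, and that is what I would question. An additive may feed the pathway upstream of a block, or cover just one consequence downstream, and in either case the cell still lacks the product.

N-acetylcysteine supplies cysteine, which your knockouts can't turn into glutathione, while vitamin E guards against ferroptosis. Null cells might therefore vanish, leaving you to pick only organoids with functional GCLC.

In flat culture, GCLC-null pancreatic cancer cells can die largely by apoptosis despite either additive, and glutathione ethyl ester doesn't reliably replenish them. They can be cloned in 3 mM reduced glutathione plus 100 µM β-mercaptoethanol, although glutathione alone gives little beyond short-term growth. Even there, labs report differing outcomes, so for organoids this is a lead to test.

Split the edited cells between your usual medium and the same medium with both additions, dissolving the glutathione freshly. Include unedited cells in each to reveal any toxicity. Maintain the conditions until picking, take small organoids as well as large ones, and sequence them. If the problem carries over and the mixture works, null organoids should come mainly from the supplemented wells.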